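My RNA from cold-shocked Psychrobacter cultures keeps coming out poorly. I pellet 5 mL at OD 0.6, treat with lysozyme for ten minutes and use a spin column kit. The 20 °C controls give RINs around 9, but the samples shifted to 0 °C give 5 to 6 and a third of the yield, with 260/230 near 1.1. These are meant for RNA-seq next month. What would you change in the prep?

I'd stop the cultures chemically at harvest and replace the lysozyme step with bead beating in TRIzol. Most likely your cold-shocked cells are lysing poorly because their envelope has changed, and the ten-minute incubation gives RNases time to work. It also lets the cells warm up and start reversing the response you want to measure.

Pour 10 mL of culture into 2 mL of ice-cold 5% phenol in ethanol, spin for five minutes at 4 °C, drain well and snap freeze. Add 1 mL of TRIzol straight to the frozen pellet and beat with 0.1 mm beads for three 30-second bursts, with ice in between. Add 200 µL of chloroform, spin, mix the aqueous phase with an equal volume of 70% ethanol and load your column. Treat with DNase, and process the controls identically so that the prep isn't confounded with temperature.

The low 260/230 is probably guanidine carryover, which looks worse in dilute RNA. Add an extra ethanol-based wash and a two-minute dry spin, elute in 30 µL and quantify by Qubit. If the pellets are slimy or the ratio stays low, suspect extra polysaccharide. In that case, load fewer cells per column or precipitate with 2.5 M lithium chloride, bearing in mind that this loses small RNAs.

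To find the cause, split one cold-shocked culture between the old and new methods, with a 20 °C control alongside, and check the lysozyme-treated cells under the microscope. Many intact cells point to poor lysis, while a better RIN with the new method implicates handling. If it stays low only in the cold samples, some of the rRNA change may be biological. Look at the traces, since discrete extra peaks suggest precursors or processing, whereas a smear suggests degradation.

Hot acid phenol at 65 °C is my fallback if yields remain poor. For the libraries, aim for a RIN above 7, use rRNA depletion, and freeze spare pellets from every replicate.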